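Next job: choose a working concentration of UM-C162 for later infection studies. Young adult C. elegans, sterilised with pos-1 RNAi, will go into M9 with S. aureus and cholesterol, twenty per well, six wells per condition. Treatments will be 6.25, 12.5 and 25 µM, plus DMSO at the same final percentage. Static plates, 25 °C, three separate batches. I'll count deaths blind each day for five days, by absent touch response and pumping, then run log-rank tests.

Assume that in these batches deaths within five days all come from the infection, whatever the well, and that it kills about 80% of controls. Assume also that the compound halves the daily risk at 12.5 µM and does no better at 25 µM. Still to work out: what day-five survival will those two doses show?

Let's start with what we actually score, which is a worm that neither responds to touch nor pumps. Death gives that signal, but so could deep paralysis, making a treated well look worse than it is. The compound would have to abolish both behaviours in a sizeable share of living worms, and nothing here suggests that it does. Worms lying quietly in liquid generally still respond to a prod. Sterilisation also keeps progeny from being counted as survivors and prevents deaths from internal hatching.

We might next wonder whether the compound changes lifespan on its own, so that better survival only looks like protection. For that to matter, there would have to be deaths from ageing for it to postpone, or toxic deaths for it to add, within our window. We have taken every death in these five days to come from infection, in every well, so that contribution is zero. A later effect on lifespan cannot move these counts. If the compound gave no protection, we would see treated curves lying on the DMSO curve and ending near 20% survival.

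Now we can do the arithmetic. Halving the daily risk does not halve the final death toll, because worms spared on one day remain at risk on the next. Treating it as a halved hazard, we take the square root of control survival, and the square root of 0.20 is about 0.45. If we instead halve a constant daily death probability, from about 27.5% to 13.8%, we get about 48%, which is practically the same.

So we expect roughly 45% survival on day five at both 12.5 and 25 µM, against 20% with DMSO. That is about 54 of 120 worms per dose in each batch, against 24 controls, a gap the log-rank test should readily detect. We would take 12.5 µM as the working concentration, unless 6.25 µM proves equally protective.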